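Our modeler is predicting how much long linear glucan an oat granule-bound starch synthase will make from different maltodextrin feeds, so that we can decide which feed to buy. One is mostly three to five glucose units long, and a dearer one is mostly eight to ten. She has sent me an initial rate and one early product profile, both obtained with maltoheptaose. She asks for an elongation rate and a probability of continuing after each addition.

One pair of numbers would make both feeds behave alike by assumption. Barley's enzyme looks distributive on short chains, but roughly triples its activity and appears modestly processive from about eight units. If oat is similar, our feeds straddle the change and maltoheptaose represents neither reliably. That threshold is inferred from one enzyme, so I must check it.

I will measure subsaturating rates k at equal molarity for every available length. Next I will follow maltotriose and a nine-unit acceptor, each at 5 mM with 7.5 mM ADP-glucose, discarding samples taken after donor depletion.

I will compare the molar profiles with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n) at equal glucose incorporation, trying several values for unmeasured rates. This shows how much long material rate differences alone can produce. For each acceptor, extrapolating the multiply extended share of products to zero conversion estimates the chance of continuing after the first addition.

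She will get rates and probabilities by length, with the assumed values marked. The purchase should wait for that table.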